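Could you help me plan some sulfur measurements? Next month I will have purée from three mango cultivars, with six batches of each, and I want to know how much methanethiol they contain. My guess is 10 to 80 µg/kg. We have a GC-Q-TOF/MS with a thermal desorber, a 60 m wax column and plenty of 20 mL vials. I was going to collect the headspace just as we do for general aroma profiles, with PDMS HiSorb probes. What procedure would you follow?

Your peak will represent only the methanethiol that the sampler collects and delivers intact, so an empty trace need not mean an empty sample. Steel-cored probes, including carbon-containing ones, can miss hundreds of µg/kg added to mango purée. Use a thin-film SPME device together with one glass-jacketed PDMS stir bar, which measures down to roughly 5 µg/kg.

1. Condition the film and bar under nitrogen at 230 °C for one hour, or for three hours between uses.

2. Put 3 g of purée and your internal standard in a 20 mL vial. Hang both devices above it, seal it, and extract for 150 minutes at 40 °C, which gives better signal and precision than 30 °C. Stirring is unnecessary.

3. Desorb both in one tube, splitless at 50 mL/min. Hold at 30 °C for 1.5 minutes, ramp at 100 °C/min to 240 °C, and hold for five minutes.

4. Trap on Tenax TA at −10 °C, then heat the trap to 240 °C for five minutes, injecting splitless onto your wax column.

5. Check recovery before running the batches. This deserves the most care, because results differ between laboratories and your target is native thiol. Compare the pair with your probe in triplicate, both at 40 °C for 150 minutes, on unspiked purée and purée given methanethiol alone at 10 and 100 µg/kg. You can keep the probe if it recovers the thiol without extra polysulfides. Should neither recover it, examine the standard, matrix, film coating, trap and desorption settings.

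6. Calibrate in purée from 5 to 100 µg/kg. Estimate the detection limit as 3σ/S and the quantitation limit as 10σ/S, where σ is the standard deviation of the lowest standard's response and S is the slope. Verify values below 5 µg/kg with spikes.

Plan on the pair for all eighteen batches, and call none of them undetected without confirmed spike recovery.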